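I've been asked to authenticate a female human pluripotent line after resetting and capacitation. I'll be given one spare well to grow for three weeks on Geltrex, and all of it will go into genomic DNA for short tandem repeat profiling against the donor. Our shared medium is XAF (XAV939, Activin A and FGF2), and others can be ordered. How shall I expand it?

These cells will be dividing for weeks with a newly installed epigenetic state, and such states can slip even when part of the inducing treatment continues. The inactive X is a case in point. For reasons nobody knows, it sheds XIST and its H3K27me3 domain faster in XAF than in E8, so cells meant for dosage work should go into E8.

That may well happen in my dish. To mislead me, though, it would have to change what I measure. Erosion alters chromatin and transcription, while profiling reads the lengths of DNA repeats, which are the same whether an X is silent or active. No cells from this well will go on to other experiments.

I'll use the shared XAF, feed daily, extract the DNA and submit it as usual.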